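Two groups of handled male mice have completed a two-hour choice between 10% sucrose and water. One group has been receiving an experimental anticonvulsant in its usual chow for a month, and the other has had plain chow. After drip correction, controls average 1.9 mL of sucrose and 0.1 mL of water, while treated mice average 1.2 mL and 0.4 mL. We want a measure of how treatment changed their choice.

Each bottle loses what the mouse drinks plus what drips. Subtracting empty-cage loss leaves sucrose intake S and water intake W. If a mouse drinks a total T and takes a fraction p from the sweet bottle, then S = pT and W = (1 − p)T. Solving gives p = S / (S + W), so percentage preference is 100p.

This reflects choice provided the procedure adds no water drinking of its own. An unfamiliar intraperitoneal injection just before testing can add an amount E, giving S / (S + W + E), which falls even when S holds steady. That circumstance calls for daily vehicle injections until water settles. These mice received the drug in their food, so there is no injection term and nothing to gain from practice injections.

Apply the ordinary formula. The mean volumes correspond to 95% for controls and 75% for treated mice. For inference, calculate preference for each animal and compare the groups, reporting both volumes alongside. Descriptively, treated mice drank less sucrose and took a smaller share of their fluid from it.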